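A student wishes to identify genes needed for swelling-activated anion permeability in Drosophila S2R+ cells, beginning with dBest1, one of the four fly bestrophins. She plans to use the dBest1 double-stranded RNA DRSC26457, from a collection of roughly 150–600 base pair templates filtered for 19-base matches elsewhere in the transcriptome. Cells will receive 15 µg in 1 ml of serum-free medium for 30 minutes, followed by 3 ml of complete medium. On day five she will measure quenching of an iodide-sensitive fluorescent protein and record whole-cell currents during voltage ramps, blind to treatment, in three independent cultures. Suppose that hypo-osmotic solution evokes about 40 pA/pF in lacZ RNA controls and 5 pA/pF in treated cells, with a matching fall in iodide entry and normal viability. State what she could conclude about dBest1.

Let's put the effect on the board first. We go from 40 to 5 pA/pF, a loss of nearly 90% of the evoked current, and iodide entry falls with it. The recordings tell us that this is more than a change in the fluorescent indicator, while the intact-cell assay tells us that it is more than an artefact of patching. Normal viability argues against general sickness.

Both assays share the same RNA, though, so we should ask whether it could silence another bestrophin or an unrelated channel. A long double-stranded RNA is diced into fragments of about 21 bases, and efficient cleavage of another transcript generally needs a closely matching stretch of about that length. This collection was filtered for 19-base matches elsewhere in the transcriptome, which includes the other three bestrophins. Their similarity as proteins does not get around that filter.

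We could still have weaker, seed-based repression. But each fragment is a small share of the pool, and such repression is usually modest. To explain our numbers, it would have to nearly eliminate another essential component while the perfectly matched target contributed little. That is possible, but unlikely.

Could RNA exposure or serum withdrawal suppress the current? The lacZ cells go through both and retain a robust response. Soaking is also an effective delivery method for these cells, and five days is a reasonable interval for protein turnover.

So she can conclude that dBest1 is very likely required for most of the swelling-activated anion current and iodide permeability in S2R+ cells under these conditions. Measuring the transcript and using a second, non-overlapping RNA or a resistant rescue construct would be ordinary confirmation, and we would expect them to agree. Knockdown alone does not show that dBest1 forms the pore, and the remaining 5 pA/pF could reflect either residual protein or another conductance.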